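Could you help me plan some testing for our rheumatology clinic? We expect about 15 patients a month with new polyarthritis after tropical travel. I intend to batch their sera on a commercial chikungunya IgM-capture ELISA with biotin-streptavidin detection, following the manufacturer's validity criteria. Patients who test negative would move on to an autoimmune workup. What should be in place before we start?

Start by obtaining confirmed chikungunya IgM sera from a reference laboratory. In at least one kit of this type, the supplied controls react without antigen or detection antibody. When a lot's detection antibody is weak, the plate meets its criteria and infected patients read negative. If yours behaves that way, viral arthritis could be sent down the autoimmune route.

1. Before testing patients, run several known positives covering weak through strong reactivity. Eight to ten sera, including a negative, make one workable screen, though too few to estimate sensitivity. You need the range because a kit can recognize one serum yet miss over half of true positives.
2. Repeat that screen whenever the kit, lot or a component changes.
3. Include one confirmed serum in every monthly batch. I would try a weak one that is reliably positive first.
4. If it fails to read positive, hold the batch's negatives, however good the manufacturer's controls look, and repeat on another lot or assay.

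Send the clinic a negative only from a lot that passed the screen, in a batch where your serum and the kit controls both passed.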